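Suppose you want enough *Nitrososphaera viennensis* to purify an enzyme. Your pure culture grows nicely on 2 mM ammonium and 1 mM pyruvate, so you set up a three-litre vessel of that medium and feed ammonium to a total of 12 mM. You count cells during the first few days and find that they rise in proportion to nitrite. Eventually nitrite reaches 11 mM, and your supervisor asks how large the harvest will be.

You cannot answer from that reading. Nitrite tells you how much ammonia was oxidized, and these cells can go on oxidizing after they have stopped growing.

Why would they stop? They make peroxide, and the pyruvate that mops it up is destroyed in the process. You increased ammonium sixfold and gave them no additional protection. Their ability to fix CO2 does nothing to replace it.

So write this down: total pyruvate should be at least half of total ammonium, in moles, counting every feed. Your vessel needed 6 mM. That is a practical recipe with limited evidence behind it, and you check it by counting late in the run.

For today, take a fresh count and multiply by 3,000 mL and your recovery fraction. If counting is impossible, use your last measured density. If cells have levelled off, add the missing 5 mM pyruvate, pair any further ammonium with its share, and count again to confirm growth. Watch for bacteria as well, because they will happily eat your supplement.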